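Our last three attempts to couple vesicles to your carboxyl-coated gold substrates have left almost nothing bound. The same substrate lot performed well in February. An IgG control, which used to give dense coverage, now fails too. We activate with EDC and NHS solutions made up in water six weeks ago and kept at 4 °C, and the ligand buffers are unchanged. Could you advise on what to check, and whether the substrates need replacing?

The most likely cause is the EDC solution, and the substrates probably do not need replacing. EDC hydrolyses in water and will have lost much of its activity after six weeks, even at 4 °C. The failed IgG control also points to the coupling chemistry rather than your vesicles.

We suggest the following test on an unused substrate from the same lot:

1. Let the EDC and NHS powders reach room temperature before opening, so that moisture does not condense on them.

2. Dissolve both immediately before use and mix to final concentrations of 0.2 M EDC and 0.05 M NHS in water. MES buffer at pH 5 to 6 also works.

3. Activate for 10 to 15 minutes, rinse briefly and add the ligand straight away, because the activated surface also hydrolyses.

4. Apply IgG at about 50 µg/mL in 10 mM sodium acetate, pH 4.5 to 5, or your established buffer, for 30 to 60 minutes. Keep Tris, glycine, azide and carrier protein out of this step.

5. Quench with 1 M ethanolamine, pH 8.5, for 10 minutes, then rinse and measure.

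If dense coverage returns, discard the old solutions and resume your vesicle protocol. Running a second substrate with the old solutions alongside would confirm the diagnosis.

If coverage stays low, try an unopened bottle of EDC, as the powder also degrades with moisture, particularly if it looks clumped or sticky. Check the buffer pH at the same time.

Only then would we suspect the substrates, since thiol coatings can oxidize over months in air and light. Compare an opened pack with a sealed one or a newer lot. If only those bind IgG, replace the affected stock and send us its lot number and storage details. Please avoid plasma or UV ozone cleaning, which destroys the coating.

For future runs, weigh out single-use portions of dry EDC and store them desiccated at −20 °C, so fresh solution takes only a minute.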